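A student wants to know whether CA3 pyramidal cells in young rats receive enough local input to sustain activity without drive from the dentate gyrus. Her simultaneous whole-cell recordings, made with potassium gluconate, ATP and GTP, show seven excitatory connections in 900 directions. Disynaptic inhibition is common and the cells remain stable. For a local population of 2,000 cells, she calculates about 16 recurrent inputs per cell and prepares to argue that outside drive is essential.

**Question 1. Do her recordings establish that each cell has so few inputs?**

They do not. Whole-cell recording can hide connections between CA3 pyramidal cells, so that rates of 1% or less appear where other approaches find 4–5%. A possible cause is ATP and GTP escaping from pressurised pipettes before recording starts. Stability cannot rule this out, and disynaptic inhibition can persist while these connections are masked.

**Question 2. How should she find out whether this affects her count?**

Above all, she should interleave standard and ATP/GTP-free internals in different slices of matched age, temperature, subregion and cell spacing. She needs around 500 directions per solution, with minimal pressure, few repeated approaches and checks for rundown. She then computes connections over tested directions for each, and their ratio, using intervals clustered by animal.

She should also fill and reconstruct cells. Many contacts between unresponsive pairs would count against axon cutting, though contacts need not be synapses.

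Where possible, she should add 1 kHz imaging of a sparse, soma-targeted voltage indicator at room temperature. Sources and targets each need at least ten spontaneous spikes. She averages each target on the source's spikes and scales by the target's spike height. A connection must begin within about 2 ms, rise quickly and decay slowly. Noisy directions and those with optical cross-talk, frequent within 50 µm, leave both numerator and denominator. Responses must be absent from unconnected neighbours and abolished by AMPA receptor blockade. Imaging samples active cells and misses weak inputs.

**Question 3. What should she use in the meantime?**

She should take inputs per cell as p × (N − 1), with p near 0.05 as a probable underestimate. That gives about 100 inputs, and testing p from 0.01 to 0.15 gives about 20 to 300. These values are provisional because the evidence is limited. She should report her detection rate and solution without calling the circuit sparse.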